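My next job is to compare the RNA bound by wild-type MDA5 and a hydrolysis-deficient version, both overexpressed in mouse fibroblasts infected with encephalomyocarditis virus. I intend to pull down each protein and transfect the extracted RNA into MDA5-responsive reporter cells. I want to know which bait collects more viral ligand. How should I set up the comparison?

A pulldown can be rich in RNA and still fail to stimulate. That happens with overexpressed RIG-I E373Q in Sendai- or measles-infected 293T cells, probably because host RNA takes the place of viral RNA. For MDA5 it is only a risk to check, but I shouldn't rank baits by yield or one reporter reading.

I'll start with 250 ng per 2.5×10^5 cells in 24-well plates, reading at 24 hours against a GFP pulldown. If the mutant sample is weak, I'll dilute wild type's RNA in uninfected-cell RNA at a constant 250 ng. Activity surviving a dilution equal to the yield difference, with none from the mutant, would mean dilution alone is insufficient. Mixing the pulldowns will test for inhibition.

I also need viral RT-qPCR on inputs and pulldowns, the latter per recovered protein. A low mutant input suggests suppressed infection, while equal inputs with a low pulldown show reduced capture. Equal capture leaves dilution, inhibition or non-stimulatory viral RNA. I'll rank capture by RT-qPCR and report activity separately.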